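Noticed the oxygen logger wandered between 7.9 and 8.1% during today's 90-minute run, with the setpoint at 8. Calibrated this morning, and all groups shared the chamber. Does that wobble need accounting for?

No, 7.9 to 8.1% around a setpoint of 8 is good control, and is about what you'd expect from normal controller cycling and sensor noise. You calibrated this morning, and all groups breathed the same gas, so the wobble can't have favoured one over another. There's no need to correct, exclude or repeat anything.

Save the trace with the run record, report it as "8% oxygen (recorded range 7.9 to 8.1%) for 90 minutes", and use the same settings next time.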